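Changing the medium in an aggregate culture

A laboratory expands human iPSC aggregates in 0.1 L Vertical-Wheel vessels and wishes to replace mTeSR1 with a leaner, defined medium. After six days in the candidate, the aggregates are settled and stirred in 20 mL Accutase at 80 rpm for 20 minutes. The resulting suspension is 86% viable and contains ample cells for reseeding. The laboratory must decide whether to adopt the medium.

Most people would check viability and reseed. However, cells that lyse or become trapped in released DNA never reach the counter. After a medium change, stirred dissociation can lose roughly one to two thirds of a culture while viability stays above 80%. Measure recovery, beginning with an expendable vessel beside the established medium.

1. Before settling, withdraw 3 mL with all aggregates suspended, and record the remaining volume.
2. Pellet the sample and digest it in 1 mL Accutase at 37°C for 20 minutes. Flick every five minutes, triturating only at the end.
3. Count in triplicate and divide by three to obtain the culture density.
4. Harvest the vessel and calculate recovery as 100% × (harvested cells/mL × resuspension volume) / (culture density × remaining volume).

Set the acceptance limit from replicate harvests in the established medium. Because enzyme times match, a much better tube yield points to shear rather than overdigestion. That explanation is unproven, so compare slower stirring and gentle external dissociation yourself. Adopt the candidate only when recovery, expansion and morphology hold through at least three vessel-to-vessel passages.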